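A plant pathologist would naturally assume that a mutant infecting normally has lost nothing useful. Yet I read that grey mould with weakened antioxidant defences does well on cut tomato leaves and worse on other, intact plants. Weaker resistance in the tomato is an untested explanation.

Dairy bacteria offer a companion case. Two lactococcal strains may scarcely break themselves down in buffer at 30 °C, while at 37 °C, without detergent, one goes faster. In both, "no effect" belongs only to the easier setting.

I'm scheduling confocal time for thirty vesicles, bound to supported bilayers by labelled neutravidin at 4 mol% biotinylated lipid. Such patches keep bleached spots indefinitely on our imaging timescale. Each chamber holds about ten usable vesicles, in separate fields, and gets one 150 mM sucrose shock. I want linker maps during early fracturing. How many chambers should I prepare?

Three would do if maps taken beforehand stayed valid, but that extends an easy setting's negative into a demanding one. Bleaching is my tomato leaf or cool buffer, and the shock my tougher host or warmth. I'd underestimate movement and miss the redistribution altogether.

For these membranes the cause is known: blisters stretch bonds, forcing them sideways intact where diffusion is too feeble. Crowding only keeps the dark holes small and near the edge. I must therefore film lipid and linker from the first seconds, matching holes to domes and checking that summed linker intensity is conserved. Later fields won't substitute, since budding and breakage may follow within minutes. At one field per shock, I need thirty chambers, plus spares.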